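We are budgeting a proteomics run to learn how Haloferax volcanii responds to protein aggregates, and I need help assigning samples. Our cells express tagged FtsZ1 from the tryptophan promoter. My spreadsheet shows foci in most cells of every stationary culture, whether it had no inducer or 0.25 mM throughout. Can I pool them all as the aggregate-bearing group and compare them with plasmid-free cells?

Foci can be equally common yet differ about tenfold in brightness, so pooling could mix very different states. Stationary-phase leak typically produces several dim, reversible spots, while continuous induction produces one bright, lasting focus.

Keep the conditions separate and measure focus count, area and background-subtracted intensity under matched, unsaturated imaging. Regrow an aliquot of each at its original tryptophan level for 18 hours. Cultures whose spots clear by about 12 hours are your low-expression comparison. Those retaining bright foci are your probable aggregate group. That assignment is an inference, so check solubility biochemically before the run.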